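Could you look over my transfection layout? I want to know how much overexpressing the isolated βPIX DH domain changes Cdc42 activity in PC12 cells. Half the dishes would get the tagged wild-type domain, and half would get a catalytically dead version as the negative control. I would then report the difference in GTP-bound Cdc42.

Add dishes expressing only the tag. The dead βPIX domain itself raises active Cdc42 in PC12 cells, likely by freeing native exchange factors from myosin II inhibition, so your subtraction could hide real activation. Labs differ in their results, so check your cells by comparing GTP-bound over total Cdc42 across all three groups, with matched transfection and harvest times. Also immunoprecipitate native βPIX using an antibody directed outside the DH domain, and compare myosin IIB per recovered βPIX. Report each fragment's effect against the tag-only dishes.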